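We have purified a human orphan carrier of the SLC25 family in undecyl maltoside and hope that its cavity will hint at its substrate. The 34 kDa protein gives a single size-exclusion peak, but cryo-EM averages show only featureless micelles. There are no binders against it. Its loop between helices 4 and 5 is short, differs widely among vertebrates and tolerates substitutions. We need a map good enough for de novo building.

Most people would first fuse BRIL and add its Fab. Yet images align on that marker, so junction bending displaces the carrier by roughly angle times distance, and averaging erases side chains. The attachment must therefore be stiffer.

Replace the loop with the corresponding nanobody epitope of uncoupling protein 1, including its supporting residues, in register and without linkers. Bind that nanobody, with its framework adapted for the universal Fab NabFab, and add the Fab for mass. Because only one target supports this approach, verify detail in your carrier's helices before collecting extensively.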